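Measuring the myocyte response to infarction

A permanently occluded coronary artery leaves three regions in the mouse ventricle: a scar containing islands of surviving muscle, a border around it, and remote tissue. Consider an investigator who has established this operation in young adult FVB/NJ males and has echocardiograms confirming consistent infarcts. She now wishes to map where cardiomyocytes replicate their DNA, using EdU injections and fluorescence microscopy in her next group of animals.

Her result will depend chiefly on the injection dates. The inflamed first week seems the natural choice, but myocyte DNA synthesis crests around days 12–15. Because injected EdU is available only briefly, early dosing understates the peak roughly tenfold or more and can leave the map almost empty.

Give 200 µg intraperitoneally on each of days 12–15 and remove the heart on day 17. Cut five sections at 500 µm intervals from the ligature. Hybridize a Tnnt2 intronic RNAscope probe before developing the EdU, since cytoplasmic markers invite confusion with interstitial nuclei. For each region, report 100 × double-positive nuclei / all probe-positive nuclei.

Positives remain scarce, at about 0.5% in the border, 2% in the infarct and almost none remotely. A 20% counting error therefore requires some 5,500 border or 1,300 infarct nuclei. Animals are the replicates, and labeling does not prove division.

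The peak's position is approximate and rests on little evidence. To verify it, or to adapt it to other animals or injuries, stagger four-day windows across three weeks with a fixed dose and harvest delay.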